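Why might an assay miss something that is there? A dye used to exclude dead cells from PCR counts lets some dead Halobacterium pass as living. Salt weakens it, and the cells' protein shell probably impedes it too.

Acid digestion can similarly recover too little glucose from coarse cellulose, probably because the acid soaks slowly into tightly packed grains and leaves some undissolved. In both, the reagent seems to fall short of its target.

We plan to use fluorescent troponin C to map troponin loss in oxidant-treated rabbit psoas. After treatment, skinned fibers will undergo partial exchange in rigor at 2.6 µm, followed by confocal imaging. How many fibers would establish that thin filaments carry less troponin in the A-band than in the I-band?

The regions differ in packing, and tighter packing can limit delivery in every replicate.

| Reagent | Likely obstacle | Underestimate |
|---|---|---|
| Dye | Shell | Dead cells |
| Acid | Dense grain | Glucose |
| Troponin C | Filament overlap | A-band troponin |

More fibers could simply make a false loss significant. Troponin C exchanged in rigor can label the I-band preferentially without any damage, probably because sites outside overlap are easier to reach.

Published results are mixed, so first run untreated fibers at the same exchange length, fitting each band's label density with optical blur included. Base replicate numbers on the treated-versus-control contrast, and confirm any loss independently, since treatment might alter access. For structural changes, use intensity-normalized polarization, which should be flat in relaxed controls.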